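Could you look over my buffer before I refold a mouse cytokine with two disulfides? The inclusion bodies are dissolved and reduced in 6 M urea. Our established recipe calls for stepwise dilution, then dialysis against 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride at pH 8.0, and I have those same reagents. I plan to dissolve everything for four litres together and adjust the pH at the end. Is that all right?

Your arginine is the hydrochloride, both in the recipe and on your shelf, so your plan is fine.

The order of preparation matters when a recipe adds arginine free base to phosphate that has already been adjusted. At 50 mM, the free base takes this weak buffer from pH 8 to about 10–10.5. That alkalinity may help prevent aggregation, and titrating it away can remove the benefit. The hydrochloride causes no such rise, so your written pH is also your working pH.

Dissolve the phosphate, NaCl and 42.1 g of arginine hydrochloride in about 3.6 litres of water. Chill to the dialysis temperature, adjust to pH 8.0 and make up to four litres. Dilute the protein slowly on ice as you normally do, aiming for no more than 0.5 mg/mL. Dialyse in the cold for about 16 hours, then for 6–12 hours against a fresh batch of buffer.

Afterwards, spin out any precipitate, measure the soluble protein and its activity, and check for disulfide-linked oligomers on a non-reducing gel.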